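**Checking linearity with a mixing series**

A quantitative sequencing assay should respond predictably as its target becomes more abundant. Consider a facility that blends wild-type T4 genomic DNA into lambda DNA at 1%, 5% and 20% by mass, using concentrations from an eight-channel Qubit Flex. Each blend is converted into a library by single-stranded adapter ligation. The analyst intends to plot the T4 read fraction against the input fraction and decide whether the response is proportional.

The input axis must be corrected first. T4 cytosines are hydroxymethylated and glucosylated, which appears to lower the Qubit reading to about a third of the true concentration. A different fluorometer model using the same dye inherits the problem. Because single-stranded ligation recovers this DNA fairly well, a minority T4 component takes roughly two to three and a half times its nominal share. Severe depletion is a feature of multiple displacement amplification instead.

Purify both stocks to remove RNA and free nucleotides, then measure each by absorbance and fluorescence. Divide T4's absorbance-to-dye concentration ratio by lambda's to obtain k, or provisionally use 3. For a nominal fraction f:

Expected read fraction = kf / (kf + 1 − f)

The three blends should thus give about 3%, 14% and 43%. Plotted against nominal input, these values form a steep, bending curve that would wrongly condemn a proportional assay.

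The default factor has limited support, and a remaining library penalty may lower the observed fractions. A second series mixed by absorbance, with no correction applied, provides a check.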